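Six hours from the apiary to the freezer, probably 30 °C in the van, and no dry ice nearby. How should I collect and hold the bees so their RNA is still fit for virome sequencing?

Keep the bees alive and freeze them when you arrive. Live bees maintain their RNA, whereas dead ones degrade quickly at 30 °C, and six hours in a cage should change the virome little.

Assuming these are honey bees, collect about 50 workers per colony into a ventilated cage, checking that you haven't taken the queen. Sample the same place in every hive, such as an outer brood frame, because viral loads differ between nurses and foragers. Use a clean cage and fresh gloves for each colony, and provide a lump of fondant. Avoid honey and pollen, which carry viruses, and syrup, which leaks and drowns bees.

Overheating is the main risk. Keep the cages shaded and spaced apart, ideally in the cab at 20 to 25 °C, each with a damp sponge against the mesh. Never seal them in a cool box or leave them in the parked van. At the lab, set aside any dead bees, put the cages straight into the -80 °C freezer, then transfer the bees to prelabelled, chilled tubes. Homogenise them in lysis buffer without letting them thaw first.

If you can't carry live bees, put them in tubes buried in ordinary ice in a good cool box, which is generally adequate for six hours. Without ice, crush or cut them open in five to ten volumes of RNAlater or DNA/RNA Shield, since preservatives penetrate intact cuticle poorly. Use preservatives only if you plan to sequence total RNA, as Shield destroys virions and RNAlater complicates particle enrichment. A charged nitrogen dry shipper, if you can borrow one, is best when you also want host gene expression.

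Try one cage on the journey beforehand if you can. When checking the RNA, don't reject it on RIN alone: bee 28S rRNA splits on heating and runs with the 18S, so one sharp peak with little smear is normal.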